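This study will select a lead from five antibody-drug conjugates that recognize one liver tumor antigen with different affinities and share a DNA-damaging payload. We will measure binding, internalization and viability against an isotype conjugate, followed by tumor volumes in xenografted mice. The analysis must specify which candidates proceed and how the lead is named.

Viability readings combine targeted and nonspecific killing, and the latter probably masks moderate binders. Such binders can nevertheless control tumors best, most likely because antigen traps and clears tighter ones, with epitope, size and antigen-independent clearance as secondary possibilities.

Before excluding anything on viability, we will compare one failing candidate that binds and internalizes with the top killer and isotype. Mice will receive a fully active dose or one third of it, lower if tied, with molar dose and loading matched. After seven weeks, we will select the conjugate with the most durable reduced-dose control and acceptable tolerability.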